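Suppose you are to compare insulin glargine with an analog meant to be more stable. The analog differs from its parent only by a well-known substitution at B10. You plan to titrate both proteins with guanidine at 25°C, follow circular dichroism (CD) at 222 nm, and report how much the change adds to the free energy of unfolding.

**1. When can a CD titration give a questionable stability gain?**

The concern arises when a modification stabilizes a labile helix. With a diselenide anchoring such a helix in glargine, a two-state fit predicts roughly fivefold slower hydrogen exchange, yet the best-protected core amide hardly slows. That kind of variant needs both measurements under matched conditions, with both estimates reported.

**2. Is this analog of that kind?**

No. B10 lies in one of insulin's stable helices, and nothing else has been changed. In practical experience, CD and exchange agree for known substitutions there, as they do at A13. Adding an NMR exchange series would spend protein and instrument time without a reason.

**3. How should you obtain the gain?**

Titrate both proteins in the same buffer, covering the folded and unfolded baselines. Fit each curve to a two-state model with ΔG(D) = ΔG(water) − m[D], where [D] is the guanidine concentration and m describes the dependence on it. Subtract the parent's ΔG(water) from the analog's, propagate the errors, and report that difference as the stability gain.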